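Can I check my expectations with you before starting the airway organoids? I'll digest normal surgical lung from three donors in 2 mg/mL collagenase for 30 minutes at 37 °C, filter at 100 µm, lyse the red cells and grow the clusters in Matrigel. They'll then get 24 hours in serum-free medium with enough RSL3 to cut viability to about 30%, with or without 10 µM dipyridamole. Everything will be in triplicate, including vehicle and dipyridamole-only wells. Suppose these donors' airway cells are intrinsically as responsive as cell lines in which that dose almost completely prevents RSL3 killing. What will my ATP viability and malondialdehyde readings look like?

With intrinsic responsiveness assumed, the first question is whether dipyridamole reaches the cells before RSL3 causes irreversible damage. It is a lipophilic molecule of about 500 Da, and Matrigel is mostly water, with pores far larger than the drug. Diffusion through a dome should take roughly tens of minutes to a few hours, and airway organoid walls are only a few cells thick. RSL3 is similar in size and must make the same journey. Delivery would have to be selectively and severely delayed to hide the rescue, which is unlikely, especially without serum to bind the drug.

A second question is whether the readouts track protection. Dipyridamole inhibits nucleoside transport and phosphodiesterases, but this is unlikely to shift ATP enough in 24 hours to obscure a roughly threefold difference, and the dipyridamole-only wells would reveal any shift. Malondialdehyde is the less sensitive measurement, because organoids provide little material and residual Matrigel inflates protein normalisation. Recovering the organoids from the gel and pooling enough to exceed the assay blank should deal with that.

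The expected result is therefore near-complete rescue. ATP should be about 30% of vehicle with RSL3 alone and, as a rough estimate, 85 to 100% with dipyridamole added, while dipyridamole alone should stay near vehicle. Malondialdehyde per unit of cellular protein should rise with RSL3 and return close to baseline with co-treatment, with dipyridamole alone at or slightly below baseline. The size of that rise may vary among donors, but the pattern should hold in all three.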